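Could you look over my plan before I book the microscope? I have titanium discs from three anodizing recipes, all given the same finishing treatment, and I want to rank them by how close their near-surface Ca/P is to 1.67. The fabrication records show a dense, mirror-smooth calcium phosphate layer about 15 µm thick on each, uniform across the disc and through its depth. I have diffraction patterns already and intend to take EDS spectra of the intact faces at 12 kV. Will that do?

Measuring the intact face is the standard approach, and its weakness is that rough or thin, layered coatings can read high, by up to about 0.5 in Ca/P relative to a section. That can upset a ranking, and it calls for line scans on polished sections, averaged over the outermost 2 µm.

Your layers, however, are smooth, thick and uniform. The beam will sample roughly 1 to 1.5 µm of your 15 µm, staying far from any titania beneath. The surface already provides flat geometry, and there are no different depths to separate. Go ahead with your plan.

Collect spectra from several well-separated areas, preferably on replicate discs, keeping the settings constant. Divide calcium atomic percent by phosphorus atomic percent for each area, then report each recipe's mean and spread and rank by distance from 1.67. Read that ranking alongside your diffraction patterns, because a mixture of phases can hit the target by coincidence. If a ratio comes out above 1.67, use infrared spectroscopy to look for carbonate.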